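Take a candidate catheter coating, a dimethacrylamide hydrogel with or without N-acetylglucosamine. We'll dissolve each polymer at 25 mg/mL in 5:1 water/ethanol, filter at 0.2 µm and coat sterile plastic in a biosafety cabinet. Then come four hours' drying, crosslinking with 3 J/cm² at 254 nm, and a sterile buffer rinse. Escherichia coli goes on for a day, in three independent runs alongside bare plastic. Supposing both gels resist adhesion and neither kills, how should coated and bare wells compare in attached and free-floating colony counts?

A hydrogel of this kind resists adhesion by holding a layer of water that gives proteins and bacteria little to grip. Cells that fail to attach stay alive and keep dividing in the medium. Attached counts therefore report on the surface, while free-floating counts mainly reflect how much growth the medium supports.

Could organisms carried in with the polymer add to the counts in coated wells? They would have to get past a 0.2 µm filter, or land during work in the cabinet, and then survive 3 J/cm² at 254 nm in a thin film. That dose is roughly hundreds of times what kills ordinary bacteria and well above what bacterial spores need. With sterile plastic and a sterile rinse, we can take the colonies to be the E. coli we added.

After a day, the liquid in every well should be near the same final density. Cells kept off the gel remain in suspension, but the attached population is usually a small share of the total, so this addition may be lost in plating variation.

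Across the three runs, we therefore expect both gels, with or without N-acetylglucosamine, to give substantially lower attached counts than bare plastic, while free-floating counts stay about the same or are slightly higher in the coated wells.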